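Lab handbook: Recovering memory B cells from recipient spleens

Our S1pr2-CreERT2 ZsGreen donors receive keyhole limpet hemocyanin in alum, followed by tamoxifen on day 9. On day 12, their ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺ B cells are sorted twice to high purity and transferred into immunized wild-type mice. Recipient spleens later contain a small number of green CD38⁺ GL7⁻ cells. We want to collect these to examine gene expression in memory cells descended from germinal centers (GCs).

In an intact reporter mouse, this driver also marks activated B cells that become memory without entering a GC, and separating the two origins takes a division-history reporter. Here, only purified GC cells were transferred, and the hosts cannot make ZsGreen. The ordinary sort is therefore appropriate.

1. Review the donor purity record, because the claim of GC ancestry rests on that sort. Labs report mixed results on what this driver labels, so check that your input lacked CD38⁺ cells.
2. Gate live, dump-negative B220⁺ singlets to remove dead cells, other lineages, and doublets.
3. Set the ZsGreen threshold using an immunized mouse that received no cells, since autofluorescence matters when events are rare.
4. Collect all ZsGreen⁺ CD38⁺ GL7⁻ cells, which leaves behind donor cells that retain a GC phenotype.
5. Omit isotype and antigen gates, since both would discard genuine GC descendants.
6. Proceed to RNA extraction and record the sample as memory derived from transferred GC cells. No additional cross is needed, because the transfer establishes their origin.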